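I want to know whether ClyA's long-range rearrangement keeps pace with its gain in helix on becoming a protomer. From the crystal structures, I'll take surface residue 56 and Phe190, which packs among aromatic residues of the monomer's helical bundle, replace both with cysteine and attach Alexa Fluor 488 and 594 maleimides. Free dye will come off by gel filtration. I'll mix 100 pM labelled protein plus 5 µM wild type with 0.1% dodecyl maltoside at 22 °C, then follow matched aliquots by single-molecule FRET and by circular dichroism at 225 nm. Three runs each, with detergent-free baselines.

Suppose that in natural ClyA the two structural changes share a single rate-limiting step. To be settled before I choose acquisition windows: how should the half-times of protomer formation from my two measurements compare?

The two signals come from different molecules. Wild type outnumbers labelled protein 50,000-fold and supplies essentially all the circular dichroism, while FRET sees only the double mutant. Protomer formation occurs within each subunit, so excess wild type cannot impose its rate on the probe.

A dye at surface residue 56 is probably tolerated. Phe190, however, anchors the β-tongue against the helical bundle, a contact that must break during conversion. Replacing it with cysteine and a bulky, charged dye loosens that latch before detergent arrives. Lowering the barrier by roughly 1.4 kcal/mol would speed the step tenfold, and a packed phenylalanine can readily contribute that much. Some mutant could also misfold or assemble prematurely and be lost at gel filtration. Stable detergent-free baselines would not establish a normal conversion rate.

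The half-times therefore should not be expected to match. FRET will most likely be faster, falsely suggesting that rearrangement precedes helix formation, although trapping in a non-native state could delay the final protomer signal. The size of the gap requires measurement. Before fixing windows, move the second dye to an exposed site, retain Phe190, and confirm that the labelled protein's own circular dichroism kinetics match wild type, sampling from the earliest accessible time.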